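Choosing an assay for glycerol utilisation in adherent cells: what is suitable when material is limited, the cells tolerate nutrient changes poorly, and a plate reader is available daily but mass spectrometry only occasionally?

Use an enzymatic plate assay to follow glycerol disappearance from the cells' usual medium, and save mass spectrometry for confirmation with 13C glycerol. Sampling medium consumes no cells and needs no nutrient withdrawal.

Start by spiking in 100 to 200 µM glycerol, with about 100 µL per well in a 96-well plate. Take 3 to 5 µL at 0, 4, 8 and 24 hours and dilute into a fluorometric free glycerol assay, with standards in matching medium. Avoid triglyceride reagents containing lipase. Include cell-free wells for evaporation and unspiked wells for serum glycerol and cellular release, then normalise to cell number.

This measures net consumption, and you need a fall of roughly 15 to 20% to be confident. If it is smaller, reduce the volume or incubate longer.

The alternatives suit different needs:

- Uniformly labelled 13C glycerol is best for showing where the carbon goes. Add it to normal medium, store extracts at -80 °C until instrument time, and check glycerol 3-phosphate first. Glucose can suppress glycerol labelling in some cells, so a negative need not mean yours cannot use it. To check, include a well labelled briefly without glucose, if they tolerate that.
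- Radiolabelled glycerol is best when consumption is too low to see by depletion, provided you have the facilities.
- A glycerol kinase assay helps explain a negative result, but consumes cells and measures only capacity.

Resist adding millimolar glycerol for the depletion assay, since it hides a small change in a large background.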